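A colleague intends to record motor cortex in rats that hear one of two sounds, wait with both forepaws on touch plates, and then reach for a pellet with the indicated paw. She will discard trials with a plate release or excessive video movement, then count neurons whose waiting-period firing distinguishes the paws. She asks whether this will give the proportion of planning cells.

The plan needs one more test before those cells get that name. In macaque grasping, accepted trials can contain tiny movements that identify the instructed hand and might account for brief hand tuning. That rests on a lone animal, so whether rats do likewise is something she must measure.

She should retain continuous paw traces, zeroed before the sound. For each rat, she should train a cross-validated linear classifier to predict the instructed paw from accepted trials, covering sound and wait, and compare it with shuffled labels. If real labels reliably win, she should recount tuned cells in motion-matched trials and in random subsets of the same size.

Why can a rejection rule let this information through? It limits only how large a movement is. A slight shift that consistently follows one instruction passes easily and still identifies that instruction.

She can keep her original count for rats with uninformative motion. For the others, she should classify tuning lost only through matching as movement-linked and count persistent tuning as possible cue or selection activity.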